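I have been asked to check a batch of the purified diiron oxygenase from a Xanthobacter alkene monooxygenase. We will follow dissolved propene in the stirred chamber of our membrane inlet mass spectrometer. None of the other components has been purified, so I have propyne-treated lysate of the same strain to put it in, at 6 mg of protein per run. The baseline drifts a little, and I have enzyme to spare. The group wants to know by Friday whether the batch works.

My instinct is to beat the drift with a few milligrams of enzyme. But what does each turnover need? It needs reductase, ferredoxin and coupling protein, and my lysate holds a fixed supply. Spare oxygenase probably ties up the scarce ones, leaving fewer complete assemblies. A large addition could therefore flatten the trace from a good batch, whichever detector I use.

I will begin at 0.1 mg per mg of lysate protein, which means 0.6 mg, and also run 0.15, 0.3 and 1.2 mg. Even 1.5 mg might be too much. That ratio is borrowed from limited work on a relative, so my own curve has to decide.

I need buffer alone for membrane losses, treated lysate alone for background, and mock-treated lysate with and without 1.2 mg to see whether the preparation suppresses a working system. Where slope grows in proportion to dose, I will subtract background and divide by milligrams added.

If every trace is flat, I will go lower or borrow ferredoxin and coupling protein to add equimolar with the oxygenase before giving a verdict.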